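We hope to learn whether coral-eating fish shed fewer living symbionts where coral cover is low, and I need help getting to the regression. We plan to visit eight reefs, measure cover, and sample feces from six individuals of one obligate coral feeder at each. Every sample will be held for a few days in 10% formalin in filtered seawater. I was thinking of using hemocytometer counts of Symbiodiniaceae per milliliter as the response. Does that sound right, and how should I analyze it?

Change the response variable before fitting anything. Two reefs could yield equal totals while differing greatly in how many cells are alive, so your slope could miss the pattern you care about. Fixation leaves that information readable. With trypan blue, a symbiont that entered 10% formalin alive looks golden-brown, and one that entered dead looks blue.

At collection, write down how much feces and how much fixative go into every vial. On each trip, also preserve healthy symbionts and heat-killed ones, and keep them in the same box. These will show you what each color looks like after your handling.

In the lab, contain the formalin fumes and give each sample about five seconds of homogenization. Strain it through 120 µm nylon followed by 20 µm nylon. Expose the filtrate to 0.16% trypan blue for five minutes, keeping the timing constant across reefs and controls.

Count eight times on the hemocytometer, using brightfield and the 20× objective. Let shape decide what is a symbiont: it should be round, roughly 6–12 µm wide, and show organelles, including an obvious pyrenoid or accumulation body, which you can verify at higher magnification. Let color decide its status.

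Reduce those counts to one value per animal:

Live density = brown cells per mL in the chamber × fixative dilution × stain dilution.

A fish with no brown cells stays in as a zero, since dropping it would inflate its reef's mean. Average the six fish at each reef, then regress the eight means on cover.

You can report brown/(brown + blue) as well, but it does not measure survival through the gut, because completely digested cells never reach the count. Demonstrating growth would require separate, unfixed samples.

Fit the regression to brown-cell density, and interpret its slope as the change with coral cover in estimated symbionts alive when preserved.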